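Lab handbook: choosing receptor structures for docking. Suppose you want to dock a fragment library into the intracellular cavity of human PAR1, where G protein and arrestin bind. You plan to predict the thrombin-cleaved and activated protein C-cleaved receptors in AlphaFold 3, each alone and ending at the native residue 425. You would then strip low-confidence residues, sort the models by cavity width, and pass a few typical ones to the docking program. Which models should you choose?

Choose only after finding out what was in the cavity during prediction. AlphaFold 3 frequently places the disordered C-terminal tail of unpartnered human PAR1 there. Stripping those residues gives a pocket that looks vacant, although its walls were built around an occupant, and every docking score inherits those walls.

1. Make about 25 models of each form with the tail present, and count those with tail residues in the cavity. Do this before cleanup, which removes the evidence. If the count is zero, retain the tail and recount in the production run.

2. If you find insertions, end the input sequence at residue 390, in full-length numbering, and predict again with the same seeds. This is the essential step, because only a new prediction lets the helices take different positions.

3. Verify that helix 8, the short helix after the seventh transmembrane helix, is still folded, and repeat with an endpoint a few residues away. Similar results show that your choice of endpoint is not setting the pocket shape.

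4. Measure the alpha-carbon distances 200–314 and 290–375 for both inputs. Compare whole distributions and the proportion of narrow models, since an average can conceal a group of tight pockets. The tail probably displaces helices, but in some forms it may just occupy existing space, so test each form.

5. If either form shifts, adopt the same cut for both, so that their docking results are comparable. Record the shift, and note that any real tail contacts are lost too. If the distributions agree, including at production size, either input is acceptable for measuring width.

6. Produce 100 models per form from 20 seeds with five models each. Their frequencies are not equilibrium populations, so any apparent preference of a fragment for one form is a lead for the bench. Pick representatives spanning the widths in this set, confirm that their pockets are clear, and dock into those.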